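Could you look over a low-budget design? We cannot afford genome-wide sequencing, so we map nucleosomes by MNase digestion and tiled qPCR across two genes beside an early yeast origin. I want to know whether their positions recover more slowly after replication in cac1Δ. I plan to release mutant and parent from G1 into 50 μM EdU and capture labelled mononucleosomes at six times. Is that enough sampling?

Change the label before adding samples. Your parent tolerates that dose, but cac1Δ can respond with checkpoint activation and a badly impaired S phase. Your qPCR would inherit that distortion just as sequencing would, however long you sampled.

Separate new DNA by weight in both strains. Grow them until fully labelled with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate. Apply alpha factor for 90 minutes in that medium and another 60 after washing into light rich medium. Wash, release at 23°C without EdU, and fix across roughly 33 to 80 minutes.

Band purified MNase fragments in CsCl (1.4 g per gram of Tris-EDTA), using a vertical rotor at 65,000 rpm for 50 hours, 50,000 for 18 and 28,000 for 3.5. Dialyse the heavy-light and heavy-heavy pools, then tile both to compare replicated with unreplicated chromatin. Include origin and distant amplicons to check that replication advances similarly.

Budget for isotopes, and expect only about sixfold enrichment. Evidence for the EdU sensitivity is qualitative, but flow cytometry and a Rad53 blot, with and without label, will test it cheaply.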